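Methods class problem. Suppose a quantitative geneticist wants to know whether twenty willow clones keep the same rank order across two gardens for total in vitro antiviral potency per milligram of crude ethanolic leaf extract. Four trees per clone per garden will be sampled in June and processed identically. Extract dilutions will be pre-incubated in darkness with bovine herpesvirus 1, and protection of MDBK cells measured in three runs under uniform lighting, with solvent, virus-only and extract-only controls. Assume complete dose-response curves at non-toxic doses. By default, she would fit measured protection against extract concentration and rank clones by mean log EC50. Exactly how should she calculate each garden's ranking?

Your geneticist's target is total potency per milligram of crude extract, which determines what counts as an artefact. Extraction will leave some compounds behind, and clones will differ in yield, but neither matters when the extract itself is the material being ranked. During pre-incubation, tannins may bind or aggregate virions, and compounds carried onto the cells may act there too. Both contribute to total antiviral activity, so she has no reason to subtract them.

Light could change the extracts after the dark incubation, because chlorophyll breakdown products can photosensitize enveloped viruses. With uniform lighting, however, any such activity is part of potency under her assay conditions. Toxicity could distort protection, but you specify complete curves at non-toxic doses. Extract colour or direct reduction of a viability dye would show in the extract-only wells, and solvent effects have their own control.

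Cell protection also need not be proportional to the amount of virus inactivated. With a common challenge dose, though, half protection is the same endpoint for every extract, so converting to surviving virus adds nothing. Shared shifts between runs cancel on the log scale when every extract appears in each run. None of these risks gives her a reason to abandon the default.

She should express protection relative to each run's virus-only and matching uninfected controls, then fit a four-parameter logistic curve against log concentration for each tree in each run, using the same mass-per-volume units throughout. She should average the three log EC50 values for each tree, then average the four tree means for each clone in each garden, taking the standard error from those four trees. Within each garden, she ranks the twenty means from lowest, the most potent, to highest. Spearman's correlation then summarizes agreement between gardens, with the ordinary risk that closely matched clones swap places through sampling error alone.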